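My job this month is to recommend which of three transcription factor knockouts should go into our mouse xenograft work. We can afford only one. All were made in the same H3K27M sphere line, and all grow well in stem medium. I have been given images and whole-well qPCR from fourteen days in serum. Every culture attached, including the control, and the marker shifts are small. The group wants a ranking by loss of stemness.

A ranking from day fourteen could send the wrong knockout into mice. Controls also flatten and die early, and may regrow floating spheres only after two to three weeks of losses. I need to see which knockouts fail at that stage, so I will ask for more time.

1. I will use cells never exposed to serum, since acquired resistance takes around ten weeks to fade.
2. Resistant cells are rare, so each uncoated T25 gets one million dissociated cells in DMEM/F-12 with 10% FBS, without B27 or growth factors. Parallel flasks in stem medium will reveal general unfitness.
3. I will carry every flask through the die-off without passaging. Half changes twice weekly, with floating cells returned, are a sensible though unoptimized schedule.
4. I will image weekly and take the deciding sphere count at weeks four to five, letting a control pilot set the day.
5. I will score ten random fields per flask in three independent experiments. Spheres per flask equals mean spheres per field × flask area ÷ field area.
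6. I will collect RNA at baseline, day 3 and week 10. At the last harvest, spheres and adherent cells go into separate tubes for target protein, OLIG1 and FN1. Adherent controls can silence the target, so whole-well samples can conceal the effect.
7. At weeks eight to ten, I will replate each fraction into stem medium and serum, following viability and spheres for about a month. Knockouts may recover late or never.

For the leading candidate, I will restore a guide-resistant copy, accepting that rescue may be partial. I will also repeat the assay on 10 to 20 cultures grown from one to three cells each. Spheres in nearly all control cultures would favor plasticity over a pre-existing subclone.

The link to xenograft growth rests on little evidence, so the mice remain a real test. If controls make no spheres after a few months, I need another basis for choosing.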